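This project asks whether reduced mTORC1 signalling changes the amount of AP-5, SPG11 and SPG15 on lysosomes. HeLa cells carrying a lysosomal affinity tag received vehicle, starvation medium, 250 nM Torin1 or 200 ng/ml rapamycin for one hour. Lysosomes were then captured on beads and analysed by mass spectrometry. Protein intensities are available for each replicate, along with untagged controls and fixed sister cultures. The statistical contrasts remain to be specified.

Each treatment will be contrasted with vehicle separately. A pooled "low signalling" group could cancel real effects, because starvation releases mTORC1 from lysosomes while inhibitors trap it there, where it may exclude other Rag-dependent proteins. We predict that all six subunits will rise with starvation and fall below fed levels with the drugs.

Intensities will be normalised to resident lysosomal membrane proteins. For every subunit, we will calculate log2(treated/vehicle) within each replicate and report its mean and confidence interval. Untagged controls will define background. Subunits detected with vehicle but missing after drug will be retained as below detection, since filtering them out would discard the predicted loss.

Before interpreting these contrasts, we will examine mTOR and RAPTOR in the same fractions and stain sister cultures for mTOR and LAMP1. We expect release with starvation and retention with the drugs. Substrate phosphorylation cannot separate those states.

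Opposing changes will be described as consistent with competition, which remains unproven. We assign no blanket direction to other Rag partners, because TFEB accumulates on lysosomes with Torin1.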